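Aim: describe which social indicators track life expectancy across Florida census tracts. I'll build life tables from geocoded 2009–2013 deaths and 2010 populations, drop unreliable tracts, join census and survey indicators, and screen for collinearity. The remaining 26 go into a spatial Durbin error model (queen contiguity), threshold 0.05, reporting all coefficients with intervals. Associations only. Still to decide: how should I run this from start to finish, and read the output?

Five years of deaths need five years of exposure, so the denominator is five times the 2010 population, which lies near the middle of the period. Small tracts give noisy estimates, so reliability rules should be fixed beforehand, for example at least 5,000 person-years, 50 deaths and a standard error within two years. Neighbouring tracts share both measured and unmeasured conditions, which the model handles through lagged indicators and spatially correlated errors.

With 26 indicators and their lags, there are 52 tests, and two or three would pass 0.05 by chance even if nothing were associated. That would matter if I selected winners, but I am describing associations and reporting every interval. The threshold can stay, with little weight given to isolated borderline results.

I will therefore put all data on 2010 tract boundaries, calculate adjusted Chiang life tables, apply the exclusions, and join, screen and standardise the indicators. I will then build row-standardised queen weights on the retained tracts, resolve any without neighbours, fit by maximum likelihood, and check residual plots and Moran's I on the filtered residuals.

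Each direct coefficient gives years of life expectancy per standard deviation of the tract's own indicator, with the other terms held constant. The lagged coefficient gives the same for the neighbours' average, their sum is the total association, and lambda measures unexplained spatial clustering. The indicators that track life expectancy are those with sizeable, precisely estimated associations, read at tract level.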